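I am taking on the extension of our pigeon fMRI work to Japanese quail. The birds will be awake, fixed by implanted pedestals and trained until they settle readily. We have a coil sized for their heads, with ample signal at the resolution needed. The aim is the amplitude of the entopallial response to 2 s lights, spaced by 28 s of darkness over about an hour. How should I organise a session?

A smaller brain suggests trouble with signal strength, but the fitted coil takes care of that.

I'm less comfortable with needing a watchful subject after training away its only reason to be watchful. When wariness goes and no interest replaces it, sleep tends to follow. Settled pigeons doze with closed eyes, probably lowering their mean response by some unmeasured amount. If quail do likewise, I could mistake a sleepy bird for a species with feeble visual responses. I don't know that they do, so I'll film their eyes in a pilot.

The answer in pigeons, based on experience at the scanner, is to supply a motive even without a task: no water overnight, then about 0.2 ml for 1 s during each light, and free access afterward. I'll agree a suitable restriction and volume for quail with the veterinarian and ethics committee. Pigeons can drink by suction, with negligible movement of a clamped head, whereas quail normally lift theirs to swallow, so I must first confirm safe drinking and measure displacement. If both are acceptable, reward activity won't put me off. I'll give the sip on every trial, log the jaw with a piezoelectric sensor, analyse only the entopallium, and report a response to light plus water.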